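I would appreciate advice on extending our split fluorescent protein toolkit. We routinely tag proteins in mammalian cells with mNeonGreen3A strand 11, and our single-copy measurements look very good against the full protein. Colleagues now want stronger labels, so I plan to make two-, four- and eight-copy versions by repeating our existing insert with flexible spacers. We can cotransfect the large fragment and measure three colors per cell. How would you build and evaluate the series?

Change the insert before you multiply it. Despite its quality as a single tag, this strand gives little extra signal at four copies, and spacers and surplus partner do not rescue it. Association between repeats is the likely reason, though the support is computational.

Remove the terminal aspartate and methionine pair from every unit, leaving 13 residues. The fold hardly needs them, and the methionines appear to contribute to the sticking. From that core, make units ending in one or two extra aspartates, both with and without tyrosine at position 12.

Assemble them with five-residue glycine-serine spacers on H2B or trimmed SUMO. If synthesis fails, double the repeats through successive BglII/BamHI ligations.

Above all, select your design from array measurements that include the native array. Some edits may not help, and single tags will not reliably tell you which.

Use your spare colors for a reference on the tag transcript and a large-fragment marker. Transfect four parts large-fragment plasmid to one part tag, with equal total DNA throughout. Take B as the median split/reference ratio in marker-positive cells, and report B(n)/B(1) alongside brightness relative to intact protein. Expect less than proportional gains. Before sharing the plasmids, confirm unchanged emission and check strongly expressing cells for aggregates.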